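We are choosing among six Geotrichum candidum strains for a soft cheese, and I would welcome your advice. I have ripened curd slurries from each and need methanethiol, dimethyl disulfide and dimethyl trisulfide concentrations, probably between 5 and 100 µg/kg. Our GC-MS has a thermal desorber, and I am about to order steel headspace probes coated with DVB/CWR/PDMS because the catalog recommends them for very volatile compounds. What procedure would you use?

Hold that order. Steel-cored probes can return no methanethiol even with carbon in the coating, and they may exaggerate the trisulfide. Your best thiol producer could then look like a polysulfide producer. Oxidation on the steel is a plausible but unconfirmed cause.

Buy thin-film SPME devices and glass-jacketed PDMS stir bars, and use one of each per vial. The film offers a large surface and the bar adds capacity. There is no need for a second bar.

1. Bake both under nitrogen at 230 °C for an hour initially, and for three hours before reuse.
2. Put 3 g of slurry and your internal standard in a 20 mL vial. Hang both devices above it at a consistent height and seal.
3. Allow 150 minutes at 40 °C, as cooler extraction tends to cost recovery and precision. Leave the slurry still, which is an untested precaution against oxidation.
4. Load both devices into one tube. Desorb splitless at 50 mL/min, with 1.5 minutes at 30 °C, a 100 °C/min ramp, and five minutes at 240 °C.
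5. Focus on Tenax TA at −10 °C, then release at 240 °C for five minutes, splitless, onto a 60 m wax column. These settings leave room for tuning.

Other laboratories report mixed outcomes, so prove this in curd before ranking strains. Add only methanethiol, near 10 µg/kg, and confirm that its peak rises while the other two stay put. A large spike can mask losses, and a mixed one masks conversion. Also try extractions of 60 to 180 minutes, stopping when signals plateau or scatter grows.

Calibrate in slurry, expecting a thiol response up to roughly a hundred times weaker than the others. Divide the standard deviation of your lowest standard's response by the slope, then multiply by 3 for the detection limit and 10 for the quantitation limit. Support anything under 5 µg/kg with spikes.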